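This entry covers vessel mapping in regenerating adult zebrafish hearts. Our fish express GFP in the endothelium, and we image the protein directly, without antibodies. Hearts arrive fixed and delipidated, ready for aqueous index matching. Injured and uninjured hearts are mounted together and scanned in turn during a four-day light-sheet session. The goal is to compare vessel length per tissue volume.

GFP bleaches under illumination and fades while waiting at room temperature, so even at low power, the last hearts can appear to have fewer vessels. Protect them with 1% (w/w) EDTP (Quadrol, not EDTA) throughout.

1. Mix, by weight, 25% urea, 22.5% sucrose, 22.5% antipyrine, 10% triethanolamine, 1% EDTP and 19% water. EDTP brightens GFP and slows fading, but higher doses can alter tissue size. Measure the refractive index to confirm the match.
2. Pilot neighboring slices with and without EDTP on the planned schedule, because multiday evidence is mostly qualitative. Compare final divided by initial background-subtracted intensity, starting after equilibration. Include a pH-matched control, since EDTP is alkaline and GFP is pH-sensitive.
3. Incubate hearts at 25 °C until transparent, changing the solution daily. Keep them dark to avoid bleaching.
4. Embed in 2% agarose made in the same solution, setting it at 4 °C, so the gel also carries EDTP.
5. Keep 1% EDTP in the bath, or it will wash out.
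6. Minimize exposure and finally reimage the first tile, because protection is partial.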